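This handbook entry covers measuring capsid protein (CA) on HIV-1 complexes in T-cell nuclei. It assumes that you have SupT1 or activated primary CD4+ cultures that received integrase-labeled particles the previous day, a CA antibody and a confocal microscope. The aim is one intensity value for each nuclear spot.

1. Give live cells 15 µM PF74 for 2 hours at 37°C, because bound CPSF6 otherwise hides CA and mimics uncoating.
2. Fix with formaldehyde, wash, and extract for 10 minutes in ice-cold methanol before staining. These cells need both treatments, while HeLa-derived cells need either.
3. Pilot each cell type, macrophages included, to find its requirements and shortest effective pulse.
4. Compare nuclear spot counts with DMSO controls, since drug-induced loss is disputed.
5. Omit PF74 when measuring location, capsid integrity or DNA exposure, because it can change all three.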